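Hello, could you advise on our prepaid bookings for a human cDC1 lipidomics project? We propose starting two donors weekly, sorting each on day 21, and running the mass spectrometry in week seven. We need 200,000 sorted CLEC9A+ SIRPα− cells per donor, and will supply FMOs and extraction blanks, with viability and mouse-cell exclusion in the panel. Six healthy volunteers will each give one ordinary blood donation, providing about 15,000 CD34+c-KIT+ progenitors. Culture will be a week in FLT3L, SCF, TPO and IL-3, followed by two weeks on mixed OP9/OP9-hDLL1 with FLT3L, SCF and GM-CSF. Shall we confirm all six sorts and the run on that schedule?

Starting pairs on days 0, 7 and 14 puts the sorts on days 21, 28 and 35, so week seven leaves time for extraction. The culture design is also reasonable. Early cytokines expand the progenitors, and FLT3L with DLL1-driven Notch signaling favors cDC1 differentiation. Mouse-cell exclusion and viability staining address feeders and dead cells, FMOs support the gates, and blanks reveal extraction background.

The tighter constraint is cell number. Obtaining 200,000 sorted cells from 15,000 progenitors requires about 13 recovered cDC1 per starting cell. If harvesting, staining and sorting recover half to two thirds, the culture must produce 20 to 27. For illustration, hundredfold total expansion with 30% cDC1 would just suffice, whereas fiftyfold expansion with 10% would give only 75,000 before losses. Both outcomes are plausible. Progenitors from unmobilized adult blood generally expand less well than those from cord blood and vary considerably between donors, and you give no yield from this protocol with this source.

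A shortfall would be hard to repair. Each volunteer donates once, pooling would sacrifice donor replication, and extending the culture would alter both the bookings and possibly the lipids. The stagger offers little protection either, because all six cultures would be under way before the first sort showed the yield. None of this means the culture will fail, but it leaves every prepaid slot dependent on one unmeasured number.

Please hold off confirming the full schedule. Book one sort and take the first two donors through the exact protocol, counting the cells actually recovered and storing their extracts at −80°C. If both comfortably exceed 200,000, keep them as study samples and book the other four sorts and the run. If either falls short or barely passes, use the measured yield to set a larger progenitor input, such as from leukapheresis, before bleeding the remaining volunteers.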